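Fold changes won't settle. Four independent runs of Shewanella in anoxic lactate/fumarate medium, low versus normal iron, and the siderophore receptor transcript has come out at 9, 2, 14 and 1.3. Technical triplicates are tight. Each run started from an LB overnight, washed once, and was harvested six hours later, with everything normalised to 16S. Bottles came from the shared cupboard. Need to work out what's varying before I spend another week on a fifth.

My best bet is that the low-iron cultures aren't equally starved. Tight triplicates put the variation upstream of the qPCR plate. In order of likelihood:

- Iron carryover varies. LB-grown cells bring stores that one wash won't remove, and shared bottles add more. I'll soak dedicated bottles overnight in 10% HCl, rinse with ultrapure water, clean the stoppers separately and use one medium batch. The inoculum gets two low-iron passages, two washes and a fixed starting OD of 0.01.
- Six hours catches different growth states, because the lag after aerobic LB varies. I'll preculture anoxically and harvest at a set exponential OD, below the low-iron plateau.
- 16S shifts with growth rate. I'll check gyrB and recA for stability and normalise to both if they hold.

Before growing anything, I'll compare the existing Cq values at equal RNA input. If the receptor moves mainly in the low-iron samples, that points to iron or timing, and any recorded harvest ODs will help separate them. If it moves in the controls, I'll check the iron stock for precipitation. If 16S moves, rerunning the stored cDNA with new references may rescue these runs.

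Then I'll run a growth pilot with three independent precultures, and only commit to run five once low iron reproducibly lowers yield and adding iron restores it. Failing that, I'll Chelex-treat the lactate and fumarate stocks.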